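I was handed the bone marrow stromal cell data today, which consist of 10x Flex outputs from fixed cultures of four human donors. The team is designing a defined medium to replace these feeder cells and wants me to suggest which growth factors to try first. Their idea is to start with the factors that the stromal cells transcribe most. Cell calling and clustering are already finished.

My recommendation rests on comparing different genes, so I could overlook a factor just because only one of its probes works. Sibling probes can be over a hundredfold apart, and summing hides that.

I'll begin with probe-level means across all donors' real cells, zeros included. After looking at each candidate's split, I'll try setting aside anything below one fifth of that gene's strongest probe, averaging what remains cell by cell, and normalizing. I can't assume this is more accurate, so I'll also rank the untouched sums and keep factors favored by either ranking for testing.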